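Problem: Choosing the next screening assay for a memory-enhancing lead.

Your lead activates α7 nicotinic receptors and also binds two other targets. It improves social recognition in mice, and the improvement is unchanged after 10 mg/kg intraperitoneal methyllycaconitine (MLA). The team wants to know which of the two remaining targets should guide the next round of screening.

Keep α7 on the list. That MLA dose may occupy only about 16% of brain α7 receptors, so failure to block is inconclusive. This estimate is thinly supported and laboratories differ, so check occupancy yourself.

Measure specific α7 radioligand binding in forebrain from separately dosed mice, matching your behavioral route and timing. Percent occupancy is 100 × (1 − treated/vehicle). Choose a nearly saturating blocker, such as NS-6740, which can reach about 98% at 10 mg/kg subcutaneously. Repeat social recognition with blocker-only and known-agonist controls before changing your screen.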